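Seeing well-paired chromosomes in a yeast mutant after long meiotic arrest, you might decide that its pairing is nearly normal. Yet some mutants that make few DNA breaks only catch up during the arrest, probably as further breaks accumulate. In general, delay can conceal an initial defect.

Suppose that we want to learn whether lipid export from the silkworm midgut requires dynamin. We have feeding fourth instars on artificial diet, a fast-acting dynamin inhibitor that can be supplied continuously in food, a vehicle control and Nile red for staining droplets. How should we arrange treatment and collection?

We will start a perturbation and choose when to judge it. Throughout that interval, other processes can shrink the difference that it first creates.

| Yeast | Silkworm |
|---|---|
| Early pairing defect | Early lipid retention |
| Long arrest | Long inhibitor feeding |
| Mutant looks nearly normal | Export might look unaffected |

The yeast remedy is to omit arrest. We need the inhibitor, so we must find the right duration instead.

In Drosophila larvae, dominant-negative dynamin causes droplets to gather within three to six hours, but they are strongly reduced by 24, possibly because uptake also declines. A different insect and a drug may behave differently. Stain treated and vehicle-fed guts at 0, 3, 6, 9, 12 and 24 hours, then harvest at the earliest strong loading. Six hours is the starting guess, and a lean gut after a day cannot establish normal export.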